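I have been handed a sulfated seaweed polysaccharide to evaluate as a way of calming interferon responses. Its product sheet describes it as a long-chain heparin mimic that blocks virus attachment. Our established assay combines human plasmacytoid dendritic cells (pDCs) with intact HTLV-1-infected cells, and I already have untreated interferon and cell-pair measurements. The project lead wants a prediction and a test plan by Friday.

Above all, I must test it on intact cells without presuming inhibition. Their virions lie in a surface matrix that may exclude competitors, and a long, charged polymer could glue pDCs to it. Heparin itself can raise contacts and interferon here, though extending that modest evidence to my material is a guess.

I will run donor-matched dilutions, reading conjugates at 4–5 hours and interferon at 20–24 hours. If both climb and the TLR7 agonist response holds steady, I will favor adhesion. Transmission gets a separate reporter assay, since it need not follow.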